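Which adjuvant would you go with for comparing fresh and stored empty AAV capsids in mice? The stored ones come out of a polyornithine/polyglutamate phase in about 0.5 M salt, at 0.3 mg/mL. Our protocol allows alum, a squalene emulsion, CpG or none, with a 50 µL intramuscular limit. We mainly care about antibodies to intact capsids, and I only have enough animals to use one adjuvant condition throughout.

I'd use no adjuvant. AAV capsids are repetitive particles that raise good antibody responses on their own at microgram doses, and a strong adjuvant could narrow the difference between fresh and stored material.

A reasonable starting design is:

- Give 2 µg in 50 µL on days 0 and 21, bleeding beforehand and on days 20 and 35. The pre-boost bleed may separate the groups best.
- Each dose needs about 6.7 µL of stock, which contributes roughly 67 mM salt, so choose the diluent to finish near 150 mM. Including 0.001% poloxamer 188 limits losses to plastic.
- Match salt and residual polymers in the fresh group, ideally by coacervating and releasing those capsids just before dosing. Carried-over polypeptides might mask epitopes and lower the response, which would look like storage damage. To check, compare binding of an intact-capsid antibody to equal amounts of freshly released and untreated capsids in solution.
- Dose by total capsid protein, using VP3 gel densitometry, because the polypeptides can distort protein assays and dosing by intact capsids would hide storage damage.

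Do a trial dilution first, as droplets can persist at 0.5 M salt and lowering it may bring more coacervate back. Check by microscopy or DLS, or compare capsid content before and after a brief spin. If it separates, remove the polymers by size exclusion in high salt before diluting, and treat the fresh capsids identically.

Squalene emulsion, mixed 1:1 with antigen, is the better choice if you already know your capsid responds weakly or you must use much smaller doses. I'd choose alum only if it is intended for the final product. With alum, even undamaged capsids from a polypeptide coacervate may raise less IgG than free ones, possibly through masking or competition for adsorption, though this is uncertain for AAV and polyornithine. Avoid CpG, which complexes with polyornithine.

For the readout, capture fresh capsids with a non-mouse antibody or nanobody, because direct coating can expose internal epitopes. Run heat-denatured capsids on separate, directly coated wells to see whether storage shifted the response towards damaged protein.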